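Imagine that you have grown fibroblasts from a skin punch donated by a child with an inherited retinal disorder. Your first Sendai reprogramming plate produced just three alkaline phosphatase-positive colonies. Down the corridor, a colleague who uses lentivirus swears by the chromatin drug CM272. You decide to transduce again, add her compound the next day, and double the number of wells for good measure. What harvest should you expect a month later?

You should be prepared for nothing at all. Her lentivirus keeps expressing its factors at the same level, and the drug makes them about three times as productive. Your Sendai vector has to keep copying its RNA, and CM272 switches on the cell's interferon defences. That probably cuts off the factors in every well, so doubling the wells is unlikely to save you. Either leave the compound out or move to episomal plasmids or lentivirus. The evidence is slim and the mechanism unproven, but tracking vector RNA in a few treated and untreated wells would test it.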